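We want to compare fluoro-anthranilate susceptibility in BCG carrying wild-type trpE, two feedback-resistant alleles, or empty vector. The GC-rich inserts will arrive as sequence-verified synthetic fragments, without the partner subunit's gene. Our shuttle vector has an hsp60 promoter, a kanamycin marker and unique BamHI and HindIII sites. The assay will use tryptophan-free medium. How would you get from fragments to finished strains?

High GC content would ordinarily make me fret about amplifying the genes, but buying verified fragments removes that step. What decides the route is that you're joining a permanently active promoter to an enzyme with no brake. Such a construct starts working in the first cell able to transcribe it, and may stop that cell growing.

Conventionally that cell would be E. coli DH5α, where hsp60 is active. Wild-type trpE clones there, yet the resistant alleles can fail completely, leaving you with nothing but controls. They probably consume too much chorismate or make too much anthranilate, though the evidence is sparse. It is unsafe to rely on rich broth or the missing subunit for protection.

I would therefore make the variants in BCG from the start. Prepare electrocompetent cells, ligate directionally using your two sites, and include a vector-only ligation. Desalt into water and electroporate, starting with 2.5 kV, 25 µF and 1,000 Ω in a 0.2 cm cuvette. Ligations transform poorly, so plate each recovery in full on 25 µg/mL kanamycin. After three weeks, let the vector-only background tell you how many colonies to test by junction PCR. Confirm positives by digesting and sequencing PCR products covering the promoter and all of trpE, without returning the plasmids to E. coli.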